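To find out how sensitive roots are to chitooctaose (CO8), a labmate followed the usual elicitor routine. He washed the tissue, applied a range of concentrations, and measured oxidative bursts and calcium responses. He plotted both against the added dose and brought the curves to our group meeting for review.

Roots break down CO8 while responding to it, and Medicago can eliminate around half in 10 minutes. His curves therefore mix perception with chitinase activity, which can persist after washing.

He should apply the inhibitor acetazolamide at 1 mM for 30 minutes beforehand and, above all, include it at 1 mM in the CO8 solutions. In Medicago, this slows breakdown, boosts the burst, and makes calcium responses quicker and more sensitive. He should present these curves beside uninhibited ones at equal solvent and pH, noting that protection is partial.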